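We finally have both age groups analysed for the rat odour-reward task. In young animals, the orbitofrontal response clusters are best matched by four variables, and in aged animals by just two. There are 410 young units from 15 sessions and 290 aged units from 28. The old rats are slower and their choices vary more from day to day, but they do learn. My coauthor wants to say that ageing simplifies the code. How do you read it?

I wouldn't say that yet. Taking the best match to clusters tends to undercount encoded variables, and my first bet is that it undercounts more in the aged data. You have fewer aged units, spread over nearly twice as many sessions (about 10 per session against 27), with more variable behaviour. Pooling sessions with different preferences broadens clusters, so those for correlated variables can merge even when the neurons encode just as many. A chance-corrected score such as adjusted mutual information can then fall when you add a real variable. Slower responses may also shift activity out of your analysis window.

The quickest check is to subsample the young data to 290 units, match trial counts, and rerun a few hundred times. If two variables often win, the contrast is weak. That doesn't test the behavioural difference, so also simulate a four-variable code using the aged rats' actual sessions, variable correlations and noise levels. If the pipeline returns two, it can't support the claim. Look at the score margin too, since two may barely beat four, and see whether the best four-variable set is the same at both ages.

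Then test the idea directly. Align activity to each rat's own sampling and movement times, estimate any value variables per session, and ask whether the two missing variables improve held-out prediction of single-unit firing. Compare ages with rat as the unit of replication.

If those variables contribute less in aged rats at matched reliability, and cross-validated dimensionality also falls, your coauthor has a case. Until then, I'd write that fewer variables were recovered from the aged clusters, and treat both counts as conservative.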